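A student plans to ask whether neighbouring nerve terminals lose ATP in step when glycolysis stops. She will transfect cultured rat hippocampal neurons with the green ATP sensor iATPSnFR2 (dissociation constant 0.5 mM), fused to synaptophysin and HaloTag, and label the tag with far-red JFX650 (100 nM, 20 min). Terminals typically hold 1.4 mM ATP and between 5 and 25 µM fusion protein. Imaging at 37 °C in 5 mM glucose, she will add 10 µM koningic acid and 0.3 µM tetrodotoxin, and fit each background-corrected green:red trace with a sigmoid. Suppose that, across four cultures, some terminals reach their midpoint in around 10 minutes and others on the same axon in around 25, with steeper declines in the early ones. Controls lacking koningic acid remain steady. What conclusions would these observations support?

Green fluorescence reports the fraction of sensor bound to ATP, and dividing by the far-red signal cancels differences in sensor amount. Could sensor-rich terminals nevertheless buffer their ATP and decline later? At 1.4 mM ATP the sensor is roughly 74% occupied, so it holds about 4 to 18 µM, at most around 1% of the pool. That cannot explain a 2.5-fold difference in timing.

Given the steady controls, the observations support the conclusion that neighbouring terminals lose ATP out of step when glycolysis stops, even without action potentials. Diffusion along the axon does not equalise them. The earlier, steeper declines suggest greater consumption relative to remaining supply, without identifying which of these differs.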